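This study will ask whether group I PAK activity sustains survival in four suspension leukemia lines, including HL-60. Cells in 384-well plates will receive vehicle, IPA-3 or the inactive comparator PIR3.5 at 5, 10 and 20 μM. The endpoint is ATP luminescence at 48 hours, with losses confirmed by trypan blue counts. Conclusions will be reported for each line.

Analysis will begin with PIR3.5 versus vehicle, line by line, because the comparator can be much deadlier than IPA-3 and would then distort any normalization. Wherever it substantially reduces viability, we will present it separately, apply no background correction and draw no mechanistic conclusion from its failure. Attribution to PAK will require matching death after comparable suppression by an unrelated inhibitor or genetic depletion. Since equal doses need not produce equal exposure, density will be fixed, and unstained companion cultures will undergo cytometry at one hour (excitation 405 nm, emission 450 nm). Relative exposure will be (treated − untreated mean signal) / diameter³.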